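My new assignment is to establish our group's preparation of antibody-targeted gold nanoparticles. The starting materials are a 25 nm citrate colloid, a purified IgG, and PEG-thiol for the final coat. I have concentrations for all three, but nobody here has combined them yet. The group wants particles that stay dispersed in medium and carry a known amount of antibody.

What will keep the antibody there once the PEG arrives? I cannot assume the thiol just occupies vacant spots. Given an excess and a whole night, it seems able to push adsorbed protein off, leaving nothing measurable after washing, even when the protein had a head start and room to spare.

So my priority is a gold-sulfur attachment. I'll couple each mole of IgG with 2.5 moles of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight in pH 8.6 HEPES-buffered saline. Next come two hours with gold at about ten IgGs per particle, then the overnight backfill, with all three incubations at 4 °C. After centrifugal washing, I can reasonably hope for five per particle.

That is only a planning figure, and other groups' outcomes are mixed, so a linker-free batch will run in parallel. I'll take the protein off both with DTT and heated SDS, read its mass against matching gel standards, and divide moles of antibody by moles of particles from absorbance. Cell binding, relative to PEG-only gold, will be my last check.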